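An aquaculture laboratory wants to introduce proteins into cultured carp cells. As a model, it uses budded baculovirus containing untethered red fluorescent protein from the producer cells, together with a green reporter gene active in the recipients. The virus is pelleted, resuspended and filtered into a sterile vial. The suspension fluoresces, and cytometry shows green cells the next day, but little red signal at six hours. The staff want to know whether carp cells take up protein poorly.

Such a pattern can arise when particles lose their soluble contents but retain the ability to transfer genes. Filtering concentrated baculovirus can have this effect on delivery, probably by disturbing the envelope, although the mechanism has not been demonstrated. A glowing vial offers no reassurance, because the protein fluoresces whether enclosed or released.

Before blaming the cells, prepare new virus in a different order. Pass the clarified medium through a 0.45 µm PVDF membrane first, concentrate it afterwards, and resuspend it gently in cold sterile PBS. Bottle it aseptically as it stands, and culture a sample to look for contaminants.

To see whether the old finish was responsible, filter a small portion of this concentrate. Titre both portions and give carp cultures the same transducing units per cell, staying below saturation. Record red at six hours and green at 24 hours. If only red falls with filtration, the procedure was costing cargo. If both portions give weak red, confirm that the unfiltered one delivers protein to HEK293T cells before drawing conclusions about carp.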